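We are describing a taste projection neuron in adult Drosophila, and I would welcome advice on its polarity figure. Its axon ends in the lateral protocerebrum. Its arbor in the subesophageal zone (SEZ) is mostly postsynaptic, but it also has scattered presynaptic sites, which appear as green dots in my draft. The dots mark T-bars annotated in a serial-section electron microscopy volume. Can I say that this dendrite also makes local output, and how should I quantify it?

Proofread the SEZ branches that carry those sites, and then count the sites as output. Trace each branch back to the parent neurite to exclude a merge with a neighboring axon, and confirm that the annotations show a T-bar, clustered vesicles and apposed postsynaptic profiles. This is ordinary quality control for a reconstruction.

Apparent output on an SEZ dendrite needs extra caution when it comes from the UAS-DenMark, UAS-synaptotagmin-eGFP reporter. Limited observations suggest that this stock can label the region green regardless of the driver, so its users should image flies carrying the reporter without Gal4 before making the claim. Your dots represent structures seen by electron microscopy. No fluorescent reporter contributed to them, so that control has nothing to test here.

After proofreading, tabulate presynaptic and postsynaptic sites separately for the two arbors. Divide the number of SEZ T-bars by the neuron's total to obtain the local share of its output sites, and show a representative micrograph. You can then describe the arbor as predominantly dendritic with local output synapses.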